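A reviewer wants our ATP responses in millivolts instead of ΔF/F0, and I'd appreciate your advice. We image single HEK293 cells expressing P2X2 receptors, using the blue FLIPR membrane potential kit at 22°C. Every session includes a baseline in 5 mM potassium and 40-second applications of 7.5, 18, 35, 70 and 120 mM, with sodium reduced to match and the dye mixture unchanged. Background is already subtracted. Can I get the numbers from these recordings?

You probably can, provided K⁺ sets your cells' potential during those applications. Some HEK cultures meet that condition and others don't. When it holds, Nernst calibration can differ from voltage clamp by only about 10%, though direct evidence is sparse.

Resist putting literature permeabilities into the Goldman-Hodgkin-Katz equation. If they overstate Na⁺ and Cl⁻ leak, your ATP responses could shrink by a third to a half.

Instead, take each session's four steps above 10 mM and fit ln(F/F0) = a + b × ln(K/5 mM), checking for curvature. The dye's apparent charge is −b, which ought to be close to −0.7. Let that comparison decide your reply.

- With b around 0.6–0.7, send the reviewer ΔV = (25.4 mV/b) × ln(1 + ΔF/F0).
- With b at least 1, investigate the calibration, since it probably understates the changes.
- With b considerably below 0.6, your cells may depolarise less than Nernst assumes, and you could overreport by a factor of two or more. Keep ΔF/F0 until you have verified the scale, ideally by recording fluorescence under perforated-patch voltage clamp.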